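Ten minutes with 50 µM biotin lets the enzyme UltraID tag its neighbours in cell lines. I read that this can give nothing in primary T cells, possibly because their own enzymes compete for biotin. They label with tenfold more, given for hours.

The yeast complex CORVET, which links membranes, similarly looks dead on vesicles mixed for its less demanding relative, HOPS. It needs five to ten times more of one signalling lipid, in a suitable background. Both inherited recipes hide a working system.

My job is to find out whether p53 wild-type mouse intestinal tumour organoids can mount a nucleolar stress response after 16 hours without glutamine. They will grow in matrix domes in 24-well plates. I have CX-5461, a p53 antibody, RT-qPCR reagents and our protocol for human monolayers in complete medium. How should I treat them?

Copying that protocol would let an easy responder set the bar, and anything less sensitive would score zero. The monolayers are my HOPS and the deprived organoids may be my CORVET, so I could report a missing response that is merely underdosed.

In glutamine-deprived colorectal cultures, 1 µM can move neither pre-rRNA nor p53, though the relay proteins uL5 and uL18 are still made, while 10 µM can move both. That is unexplained, and only a lead for organoids. I'll try vehicle, 1, 3 and 10 µM for eight hours, with and without glutamine. Unlike extra biotin, this drug also hits topoisomerase II, so I'll measure γH2AX for DNA damage. I'll consider a downstream block only at a dose that lowers pre-rRNA in the deprived organoids.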